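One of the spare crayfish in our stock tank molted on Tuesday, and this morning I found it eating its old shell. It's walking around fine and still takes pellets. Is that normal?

Yes, that's completely normal. Crayfish eat their shed shell to recover calcium for hardening the new one, and walking well and taking pellets suggest the molt went fine.

- Leave the old shell in the tank, where it will probably be gone within a few days.
- Make sure it has its own hiding place, such as a short piece of PVC pipe, because tankmates may attack it while it's soft. If it's being harassed, put it in a perforated container in the same tank.
- Avoid handling it until the shell is firm, usually about a week, and scoop it up in a cup if you must move it.

If you might use it in an experiment, note the molt date and give it about two weeks first.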